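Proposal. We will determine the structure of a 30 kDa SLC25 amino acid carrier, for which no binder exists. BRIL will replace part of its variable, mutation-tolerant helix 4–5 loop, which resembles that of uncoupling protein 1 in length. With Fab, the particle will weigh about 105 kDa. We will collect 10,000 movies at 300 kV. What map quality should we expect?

Review. Many will fear that the particle is too small, but 105 kDa is workable.

My concern is that most of the alignment signal sits across a joint from the subject. Any play in such a joint is transferred to the subject as blur. BRIL junctions can bend even when designed as continuous helices, so the Fab may look excellent while the carrier remains unbuildable.

I recommend grafting on the nanobody-binding helix 4–5 loop of uncoupling protein 1. This can resolve side chains at similar mass, probably through greater rigidity, although only one carrier supports the comparison. Transfer about 20 residues in register, without linkers, together with nearby supporting substitutions. Adapt the published nanobody's framework to bind the universal Fab, NabFab, and add that Fab and its elbow-stiffening nanobody. Verify transport and coelution of all four components, then inspect the carrier's own helices in a pilot map before committing to 10,000 movies.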